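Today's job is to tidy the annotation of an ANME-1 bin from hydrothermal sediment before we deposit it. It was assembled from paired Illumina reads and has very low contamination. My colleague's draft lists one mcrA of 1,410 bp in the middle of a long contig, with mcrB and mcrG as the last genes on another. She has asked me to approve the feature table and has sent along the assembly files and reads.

Most people would search the predicted proteins for McrA, get one hit and sign off. That would miss an uncalled fragment. Some ANME-1 have a truncated extra mcrA, while the operon copy survives assembly only as a scrap at a contig end.

So I need the bare DNA beyond mcrG. I'll run blastx on it against full-length ANME-1 McrA, or align nucleotides if it is very short. The annotated gene sits mid-contig, so no boundary clipped it, and I'll see whether XerC/XerD-type integrases flank it.

If I find a scrap, I'll place both sequences on a full-length reference. Covering the same positions, beyond assembler overlap, with different neighbors would make them two loci. Junction reads, the graph, coverage and contig taxonomy should agree.

Given both signs, I'll add a partial mcrA to the table and note a probable assembly-interrupted operon plus a separate truncated copy. With too little DNA to search, I'll mark copy number unresolved. The precedent comes only from metagenomic bins, so PCR would be worthwhile.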